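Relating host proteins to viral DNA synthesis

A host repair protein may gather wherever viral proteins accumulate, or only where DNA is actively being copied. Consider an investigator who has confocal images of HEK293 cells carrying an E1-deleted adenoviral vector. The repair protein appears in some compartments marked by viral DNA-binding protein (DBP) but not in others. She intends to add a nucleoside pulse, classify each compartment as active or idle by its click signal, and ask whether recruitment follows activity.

Her choice of nucleoside determines whether that classification means anything. In HEK293 and HER911 cells, the familiar 5-ethynyl-2′-deoxycytidine (EdC) barely marks replicating adenoviral DNA, so active compartments would be scored as idle. She should pulse with 50 µM 5-vinyl-2′-deoxyuridine (VdU) at 16 to 20 hours after infection. After fixation, permeabilization, and immunostaining in red and far-red, detection takes 4 hours at 37°C in PBS containing fresh 50 µM acridine orange–6-methyl-tetrazine. Ordinary tetrazines are poor substitutes because they lack the intercalation that accelerates this reaction. Infected cells stained without VdU define the background.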